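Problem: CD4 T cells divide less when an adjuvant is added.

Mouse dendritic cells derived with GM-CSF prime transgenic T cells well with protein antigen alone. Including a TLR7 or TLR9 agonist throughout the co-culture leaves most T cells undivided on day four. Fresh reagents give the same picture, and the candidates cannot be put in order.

Agonist-treated cultures accumulate two suppressors, prostaglandin E2 and nitric oxide, so a nitric oxide synthase inhibitor alone restores little.

To fix this, restart every condition in four versions: solvent, L-NMMA (40 μM), the cyclooxygenase inhibitor indomethacin (10 μM), and both. Divide responses by the matching antigen-only control. Expect substantial recovery mainly with both.

When ranking, remember that the strongest rescued response may belong to the poorer adjuvant. Also weigh suppression, nitrite and prostaglandin E2 in solvent wells, where lower may be better. This predictor is poorly established, so test the order in mice around day eleven.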